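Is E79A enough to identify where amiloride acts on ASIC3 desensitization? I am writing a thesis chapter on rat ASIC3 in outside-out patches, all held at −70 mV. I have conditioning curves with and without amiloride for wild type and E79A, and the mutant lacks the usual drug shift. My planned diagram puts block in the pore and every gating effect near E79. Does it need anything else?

Yes, it needs a voltage comparison. E79A substantially changes desensitization without any drug, so losing the shift need not mean losing binding.

Using matched solutions, obtain wild-type control-minus-amiloride midpoints at −70 and +50 mV. Expect most of the shift to disappear at +50 mV, where the charged drug blocks less well. Check decay slowing and the pH 7/pH 6 response ratio individually too, as those effects should survive. If that pattern holds, draw a probable pore contribution to the steady-state shift, leaving room for additional sites.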